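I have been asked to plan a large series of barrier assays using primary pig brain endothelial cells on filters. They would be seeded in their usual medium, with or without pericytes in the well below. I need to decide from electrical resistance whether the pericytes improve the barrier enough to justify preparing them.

I should test my baseline first. Fresh iPSC-derived brain endothelium loses about half its peak resistance when plated without ROCK inhibitor. Pericytes restore it but add nothing detectable after inhibitor treatment. Pig cells might do likewise.

I'll plate one preparation with and without 10 µM Y-27632 for 24 hours, give half of each group pericytes, and read daily for a week. If the gain remains with inhibitor, I'll keep the pericytes. If inhibitor alone matches it and pericytes add no more, I'll use treated monocultures for the resistance assays.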